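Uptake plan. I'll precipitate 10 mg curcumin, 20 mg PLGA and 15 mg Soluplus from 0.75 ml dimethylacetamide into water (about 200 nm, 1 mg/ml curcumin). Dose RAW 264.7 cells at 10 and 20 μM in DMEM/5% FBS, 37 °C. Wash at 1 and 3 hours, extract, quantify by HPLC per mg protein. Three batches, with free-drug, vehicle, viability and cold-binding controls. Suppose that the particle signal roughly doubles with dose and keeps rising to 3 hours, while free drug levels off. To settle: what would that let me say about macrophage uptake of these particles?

Soluplus coats the PLGA particles with hydrophilic PEG-containing chains that hinder sticking, while HPLC counts the intact curcumin remaining with the washed cells. Serum proteins will adsorb to some extent, but clumping would have to be extensive within 3 hours to dominate the signal. That is unlikely with sterically stabilised particles diluted roughly 140- to 270-fold, to about 15–35 µg/ml solids. Adsorbed albumin also tends to help keep particles apart, and a protein coat is a normal part of uptake in serum.

The result would therefore support dose- and time-dependent uptake of particle-delivered curcumin, with no evident saturation between 10 and 20 μM and continued accumulation through 3 hours. Provided viability holds and the cold signal is much lower, I can attribute most of it to temperature-dependent uptake rather than surface binding. The free-drug plateau fits rapid equilibration together with degradation and metabolism. I will report curcumin per mg protein across the three batches and conclude that the particles sustain accumulation in these macrophages for longer than free drug does.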